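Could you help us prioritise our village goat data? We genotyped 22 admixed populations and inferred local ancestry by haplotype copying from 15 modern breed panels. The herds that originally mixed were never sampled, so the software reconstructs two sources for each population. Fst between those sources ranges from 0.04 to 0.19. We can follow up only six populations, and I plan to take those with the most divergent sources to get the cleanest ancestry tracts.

Rank the populations by panel contrast, Rst, and read it alongside expected accuracy. For sources a and b, calculate Fst (F) to each breed panel p, then average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over the same 15 panels.

The software separates sources through their donors. If every breed is equally related to both, even distant sources blur together, so source Fst may barely track accuracy. Rst is only a modest indicator and has no established cutoff. Distrust confident calls in your lowest-ranked goats until you have checked them independently.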